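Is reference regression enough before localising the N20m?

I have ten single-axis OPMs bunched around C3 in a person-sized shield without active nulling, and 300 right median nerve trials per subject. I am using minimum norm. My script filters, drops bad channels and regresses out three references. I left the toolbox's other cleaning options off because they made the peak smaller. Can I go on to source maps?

Add first-order homogeneous field correction, then judge it by signal-to-noise ratio. It may halve your peak, yet remove proportionally more of the leftover interference that distorts localisation.

After regression, multiply data and lead field by I − N pinv(N), with N holding your n sensors' unit orientations as rows. Invert at rank n − 3.

On identical trials, compare |peak mean − baseline mean| / baseline standard deviation with and without correction, at sensors and sources. Gains aren't guaranteed, so keep it if that ratio improves across subjects and the maximum lies near the central sulcus.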